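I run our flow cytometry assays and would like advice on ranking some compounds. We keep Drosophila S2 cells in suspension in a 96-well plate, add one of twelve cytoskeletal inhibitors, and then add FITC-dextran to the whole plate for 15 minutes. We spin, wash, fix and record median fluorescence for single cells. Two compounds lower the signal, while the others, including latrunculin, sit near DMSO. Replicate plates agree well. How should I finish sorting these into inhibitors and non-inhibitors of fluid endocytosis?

Retest all twelve with a 1-minute pulse before classifying any of them. A cytometer, like a microscope, sees only the dextran that remains inside. Fly cells can release a third or more of their load in about 5 minutes, and latrunculin can slow that release while also cutting entry by half or more. After 15 minutes the effects may cancel, and they would cancel on every replicate plate.

1. Work in individually timed tubes or single rows. Add 1–2 mg/mL dextran for 1 minute, stop with excess ice-cold buffer, and keep all spins cold so that release does not continue during washing. Include an ice-cold dextran sample for background. If the peak is too dim, raise the concentration or use a brighter dye, keeping the pulse short.
2. Run 3, 5 and 10 minute pulses too. Stagger additions so that every sample sees its compound for 30 minutes, pulse included.
3. Measure exit in separate samples. Load untreated cells for about 2 hours, wash cold, and resuspend at culture temperature in dextran-free medium containing compound or DMSO. Take aliquots at 0, 1, 2, 3, 5 and 10 minutes, and calculate the fraction remaining.
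4. Estimate k as the initial fractional loss per minute. Your pulse should be below 0.2/k, so a loss of 0.2 per minute allows about 1 minute. Long loading can understate early recycling, so also check that DMSO uptake is roughly linear around your shortest pulse. These timings rest on limited work in one line and need confirming in your suspension cultures.
5. Acquire all fixed samples in 30 mM ammonium chloride, since acid-quenched FITC looks like lost dextran.
6. Plot each compound's background-corrected ratio to DMSO against pulse length.

Rank entry inhibitors by the shortest pulse. An early deficit that fades, with slower efflux, indicates inhibition in both directions. Your two apparent hits also need this check, because a compound can lower later accumulation while barely affecting entry.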